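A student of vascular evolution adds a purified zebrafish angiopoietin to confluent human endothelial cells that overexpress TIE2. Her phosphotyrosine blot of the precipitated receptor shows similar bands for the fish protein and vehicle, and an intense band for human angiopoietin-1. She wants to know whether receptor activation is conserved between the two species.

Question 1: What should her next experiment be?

She should stain treated, confluent cells for phosphorylated and total TIE2, outline junctions without viewing the phospho signal, and calculate the background-subtracted phospho-to-total ratio inside them.

Question 2: Why is her blot insufficient?

It averages all the receptor, whereas a weak ligand may activate just a junctional fraction. Tripling a tenth of the baseline signal raises the whole only 1.2-fold.

Question 3: What would demonstrate activity across species?

The ratio must reproducibly exceed vehicle in at least three independent experiments. That counts even when the blot barely changes.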